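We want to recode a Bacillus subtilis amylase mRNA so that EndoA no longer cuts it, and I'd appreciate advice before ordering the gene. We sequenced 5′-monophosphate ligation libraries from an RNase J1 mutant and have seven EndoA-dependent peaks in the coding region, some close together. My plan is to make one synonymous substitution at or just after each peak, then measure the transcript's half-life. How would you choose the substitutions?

Correct the cut positions before choosing codons, or you may change bases that EndoA never recognizes. Its products begin with a 5′-hydroxyl and escape your ligation. In your mutant, they become detectable when an unidentified activity removes two nucleotides, leaving a monophosphate. Your peaks therefore probably lie at +3 or beyond, counting from the first nucleotide after each cut.

1. Examine close peaks together. Trimming can continue, so seven peaks may represent fewer cuts.
2. Subtract two from the transcript coordinate of each group's most upstream peak. This gives a candidate +1. Look for the EndoA recognition motif spanning that cut.
3. Verify the candidates before ordering. Libraries made after kinase treatment, or by end enrichment and cDNA circularization, should reveal the starts missing from your current data.
4. Choose synonymous changes that disrupt each verified motif without creating another.
5. Test the recoded gene in the same background. Both the original and shifted ends should vanish after normalization to local RNA abundance.

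Then measure half-life in the strain you intend to use, since other decay routes may still limit it.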